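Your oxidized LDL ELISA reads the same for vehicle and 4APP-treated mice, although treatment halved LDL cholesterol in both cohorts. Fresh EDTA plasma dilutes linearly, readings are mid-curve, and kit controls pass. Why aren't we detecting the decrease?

There may be no decrease to detect. I'd consider two explanations, in this order:

- Oxidized LDL may really be unchanged. 4APP blocks lipoprotein secretion, but mice keep oxidizing what remains, and half the LDL at twice the oxidation gives the same total. Judge depletion by oxidized LDL per mL, and measure apoB alongside it to see whether oxidation per particle rose.
- The antibodies may detect something else despite good linearity and controls, such as oxidized epitopes on other proteins, or endogenous IgG if detection uses an anti-mouse secondary. Omit the primary antibody to check the latter, and if needed switch to mouse apoB capture with directly labeled detection.

To distinguish these, precipitate apoB lipoproteins with PEG from three samples per group and assay the supernatants beside equally diluted plasma, including a PEG-matched kit control. Persistent signal indicates a non-LDL source, while its loss favors a real result. If ambiguous, assay FPLC fractions and compare LDL lipid hydroperoxides at equal protein.

If it's real, you may need to reduce oxidation too, for example with Nox2 knockouts, comparing 4APP with vehicle within each genotype.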